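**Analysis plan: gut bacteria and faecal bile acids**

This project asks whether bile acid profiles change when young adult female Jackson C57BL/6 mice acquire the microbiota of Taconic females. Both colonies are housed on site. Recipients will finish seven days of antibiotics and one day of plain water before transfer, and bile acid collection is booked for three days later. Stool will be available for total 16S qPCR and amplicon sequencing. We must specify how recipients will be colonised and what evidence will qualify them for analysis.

Each recipient will live with one untreated Taconic female, which should give a donor-like community in about a day. Faecal or caecal gavage needs about a week and would miss our collection date.

Qualifying recipients must approach donor counts of donor-specific variants and retain few native variants, judged against both untreated colonies and antibiotics-only controls. Total load will not count as evidence, because it recovers without any transfer.

Every transfer direction will have a four-week pilot. Gavage can fail in one direction despite antibiotics, and we will not presume that co-housing overcomes this.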